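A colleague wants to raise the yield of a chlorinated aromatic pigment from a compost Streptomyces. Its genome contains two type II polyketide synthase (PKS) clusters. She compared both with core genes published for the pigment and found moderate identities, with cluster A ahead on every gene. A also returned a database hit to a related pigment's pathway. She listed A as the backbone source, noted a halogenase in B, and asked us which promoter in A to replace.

The promoter work may belong in B. Core gene similarity mainly reflects ancestry, so the real producer can lose every comparison and lack the hit to a related pigment. Search the whole genome by tblastn with characterized halogenases. If only B combines a convincing, complete halogenase with a complete minimal PKS, first hypothesize that B makes the entire pigment, backbone included. Nothing yet requires A. Experience with this reasoning varies between laboratories, so check before engineering: disrupting B's ketosynthase should abolish the pigment, and complementation should restore it.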